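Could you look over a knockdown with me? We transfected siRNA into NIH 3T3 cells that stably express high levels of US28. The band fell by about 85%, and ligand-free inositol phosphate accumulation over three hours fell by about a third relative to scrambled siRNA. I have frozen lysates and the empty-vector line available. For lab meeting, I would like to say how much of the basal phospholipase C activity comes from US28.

Assay the empty-vector line beside both siRNA conditions, because the gap between it and the scrambled control measures the US28 contribution. The drop after knockdown can badly understate that contribution. US28 can act as though it has a large reserve without ligand, keeping roughly half its signal on a tenth of the protein, probably because a downstream step is nearly saturated.

1. Normalize inositol phosphate counts to total incorporated label.
2. Calculate the US28 share as (scrambled − vector)/scrambled.
3. Calculate the surviving fraction as S = (knockdown − vector)/(scrambled − vector).
4. Quantify the remaining protein fraction, R, against dilutions of control lysate.
5. Compare with S = R(1 + K)/(R + K), where K is the relative expression giving half the plateau. With K = 0.1 and R = 0.15, about two thirds survives.

Your result is therefore compatible with US28 driving nearly everything. That K is only a rough guide, so titrate the siRNA to fit your own, and confirm with a knockout or coupling-defective receptor.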